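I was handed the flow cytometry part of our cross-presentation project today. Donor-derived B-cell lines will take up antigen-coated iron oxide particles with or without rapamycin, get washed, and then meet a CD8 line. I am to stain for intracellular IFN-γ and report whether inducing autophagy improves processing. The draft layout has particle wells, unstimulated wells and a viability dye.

Staining still measures T-cell activation, so I should plan for a drop. Rapamycin can weaken stimulation after washout, even with normal viability, uptake and MHC-I. The evidence is slim, so I'll check by adding minimal peptide, which bypasses processing, under every treatment, matched to the particle response below saturation.

For each run, I'll divide the treated IFN-γ-positive fraction by vehicle, then test ln(particle ratio) − ln(peptide ratio) against zero across runs. Assuming suppression scales both equally, it cancels. I'll attribute a remainder to processing only if labelled-particle uptake cannot explain it.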